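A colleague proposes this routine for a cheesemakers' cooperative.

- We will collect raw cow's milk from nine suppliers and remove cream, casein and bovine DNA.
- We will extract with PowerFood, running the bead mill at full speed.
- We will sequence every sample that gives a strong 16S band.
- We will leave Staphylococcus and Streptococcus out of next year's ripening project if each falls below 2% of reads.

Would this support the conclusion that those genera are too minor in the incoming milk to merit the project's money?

It would not, because extraction could decide which side of your cutoff they fall on. Beating alone gives both genera smaller shares, and lowers Shannon diversity, compared with a combination of enzymes, heat and shorter beating. Strong bands offer no reassurance, since PowerFood amplicon yields are similar either way.

Adopt the whole combination first. Digest the depleted suspension in Solution MBL with lysozyme and mutanolysin for 30 minutes at 37 °C, then with proteinase K for 30 minutes at 55 °C. Heat at 70 °C for 10 minutes, beat for four 30-second runs at 6.5 m/s, and purify on the column.

Laboratories do not all see the same effect, so extract triplicates with and without enzymes, changing nothing else. Include suppliers' milk and a whole-cell mock community containing both genera, Gram-negatives and Corynebacterium. Also try 10 seconds at 4 m/s on digested mock, as harder beating need not be more accurate.

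Apply the funding cutoff to profiles from whichever version best recovers the mock's known composition.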